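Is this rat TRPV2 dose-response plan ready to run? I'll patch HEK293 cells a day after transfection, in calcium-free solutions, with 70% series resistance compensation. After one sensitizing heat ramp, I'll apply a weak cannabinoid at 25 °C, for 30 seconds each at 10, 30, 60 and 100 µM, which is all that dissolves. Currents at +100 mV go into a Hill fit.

Best answer: Your solution changes follow the clock, while your equation assumes that each response has finished. Any sluggish system sampled that way reads low, however strong its signal. With a weak cannabinoid, heat-sensitized rat TRPV2 can be nowhere near steady after minutes at 25 °C. Each of your steps would inherit the unfinished rise of the previous one, giving a distorted curve and an unreliable EC50.

Priming solves the size problem, but you need warmth during the series too. Keep your single ramp, without agonist, to about 60 °C at 5 °C/s. Then hold at 42 °C, a working value below the heat threshold. Take a stable baseline there for subtraction, and switch concentrations only when the current stops growing. Use one cell per coverslip, and report the EC50 as unresolved if the curve is still steep at 100 µM.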